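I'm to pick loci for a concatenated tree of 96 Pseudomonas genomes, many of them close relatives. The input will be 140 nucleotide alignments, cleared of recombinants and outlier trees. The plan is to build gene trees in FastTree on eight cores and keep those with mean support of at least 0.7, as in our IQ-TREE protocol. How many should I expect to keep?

Recombination is the usual fear with bacteria, but those alignments will already be gone. I'm less easy about taking a pass mark from one program and marks from another. Two scores can both run from zero to one without giving the same evidence the same number, so a borrowed threshold may be far stricter or looser than intended.

Here the 0.7 belongs to IQ-TREE's SH-aLRT. FastTree's SH-like supports are known to run much higher on data like mine, probably because its fixed model fits less well. I'd expect roughly 130 loci to pass, where IQ-TREE might keep 70, and I'd be calling an almost unfiltered set informative.

Since the swap would nearly disable the filter, I'll stay with IQ-TREE, one locus per core: `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. For each tree I'll average all the internal supports, zeros included, and divide by 100. Then I can apply 0.7, expecting something like half to survive.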